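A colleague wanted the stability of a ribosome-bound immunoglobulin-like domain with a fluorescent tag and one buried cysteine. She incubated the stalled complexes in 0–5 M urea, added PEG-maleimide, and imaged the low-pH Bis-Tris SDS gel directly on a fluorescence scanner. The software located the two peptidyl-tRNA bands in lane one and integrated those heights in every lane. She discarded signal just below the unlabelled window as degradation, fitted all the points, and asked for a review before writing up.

**Review:** The main weakness is the assumption that each species runs at one height. Peptidyl-tRNA can migrate faster after incubation at intermediate urea concentrations, even though it has since been put into SDS. The discarded signal may therefore be intact material, and omitting it would inflate the labelled fraction. Detecting by fluorescence does nothing to prevent this.

The bands need assigning before anything is refitted.

1. Repeat the titration with no PEG-maleimide and note the peptidyl-tRNA position at every concentration.
2. Once incubation is over, treat an aliquot of each sample with RNase A and run it beside the untreated one.
3. Look for a straight row of free chains. If removing the tRNA removes the dip, the dip should not be called degradation or unfolding. Remaining differences call for checks on digestion, proteolysis and gel distortion.
4. Replace the automatic windows with individually placed boxes, confirming that the species are resolved.

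The shift has been described in only one protein system and its mechanism is unsettled, so she should map its extent herself, including any recovery at high urea.

For the measurement, the cysteine must lie outside the exit tunnel. She should equilibrate for at least two hours at 10 °C, label with 2 mM PEG-maleimide for ten minutes, and quench with excess DTT. Within the scanner's linear range, she should calculate f = labelled/(labelled + unlabelled).

The model is f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT], where a is the folded baseline, b the amplitude, C the midpoint and m the denaturant dependence. The unfolding free energy is mC.

Points above about 3 M should go unless she verifies ribosome integrity, which a surviving peptidyl-tRNA band does not prove. She should fix m at the isolated domain's value and state that assumption. Finally, labelling should agree with circular dichroism for the isolated domain, and a very long linker should bring the complex close to that stability.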